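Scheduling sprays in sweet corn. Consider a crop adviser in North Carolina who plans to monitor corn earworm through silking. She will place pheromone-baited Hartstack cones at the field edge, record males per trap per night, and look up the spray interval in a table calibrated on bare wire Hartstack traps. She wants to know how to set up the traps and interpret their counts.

The right setup depends on what the count is for. When the aim is to obtain as many males as possible, bare wire falls short. Corn earworm males are guided by vision as well as pheromone, and at North Carolina corn and sorghum edges they are caught in greater numbers when the cone and collector are covered in white cheesecloth. The increase can be around 1.4-fold, 1.8-fold or fivefold, for reasons still unresolved. A collector would therefore try the covering locally without expecting the largest figure.

This adviser's table, however, was built on bare wire traps. Whatever those traps miss is already allowed for in its thresholds. A covered trap would give a higher count from the same population and could prompt needless sprays, and no single divisor would reliably convert that count back.

She should run the cones bare, place them and renew the lures as the table's instructions specify, divide each trap's catch by the nights since it was emptied, and read the spray interval directly.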